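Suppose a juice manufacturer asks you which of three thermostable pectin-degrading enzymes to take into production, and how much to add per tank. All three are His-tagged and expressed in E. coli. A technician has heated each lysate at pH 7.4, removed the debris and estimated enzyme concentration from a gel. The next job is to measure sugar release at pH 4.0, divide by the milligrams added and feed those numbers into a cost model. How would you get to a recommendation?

Look first at the milligrams you are dividing by. They were measured at neutral pH, and an enzyme that stays dissolved through heating can still largely precipitate in acid. If half drops out and stops working, your estimated dose doubles. If the candidates suffer unequally, you may choose the wrong one. Evidence for this problem is sparse and concerns another enzyme, so we will test for it directly.

I would begin with unheated preparations. Work out the amount as mg = µM × mL × kDa / 1000, using the total reaction volume, and allow some spare. Lyse fresh cells in 0.1 M Tris pH 8.0 with 1 mg/mL lysozyme and 0.1 mM PMSF for an hour at 37 °C. Clarify, bind to a little cobalt or nickel resin, and wash with neutral buffer.

Next, elute in a small volume at pH 7.4, because eluting in acid can cost you protein. You can use 10 mM phosphate, 50 mM NaCl and 25 mM EDTA, but remember that EDTA carries stripped metal along and is wrong for any candidate that needs a chelatable metal. The alternative is about 240 mM imidazole, which you should remove or test for interference. Lower the pH only when assembling reactions, and measure it, since your eluate buffers too.

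Now comes the check on which the whole recommendation rests. Hold each enzyme at the final pH, concentration and temperature for the full assay time. Spin it, run supernatant and pellet on SDS-PAGE, and confirm activity on a known substrate. Do the same with the technician's heated samples, which remain usable if they pass.

Only then should you rank the activities and calculate doses. If the factory intends to use heat enrichment, that particular preparation must pass as well before you put its lower price into your model.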